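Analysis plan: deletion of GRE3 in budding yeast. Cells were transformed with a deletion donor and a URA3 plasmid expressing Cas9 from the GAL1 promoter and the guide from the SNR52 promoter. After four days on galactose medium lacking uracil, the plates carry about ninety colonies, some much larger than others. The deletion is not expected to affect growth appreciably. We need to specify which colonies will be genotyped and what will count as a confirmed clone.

The guide is driven by SNR52, so this plasmid contains only one GAL1 promoter. When nuclease and guide each have their own GAL1 copy, the copies can recombine, giving large colonies that are seldom edited, and small colonies should be preferred. Our vector lacks that repeat. Single-GAL1 plasmids also give mixed sizes, and the mixture alone is no reason to favor either class. We will therefore screen in the ordinary way.

1. We will pick twelve well-separated colonies, with no size criterion, and restreak them.
2. We will amplify the locus with primers outside the donor arms, running the parent alongside.
3. A clone will count as confirmed if it gives a single deletion-sized band and the expected junction on sequencing.
4. If more clones are needed, we will use the positive fraction p to calculate n = ln(0.05)/ln(1 − p), rounded up. Screening that many gives a 95% chance of at least one more.
5. Confirmed clones will be cured of the plasmid and compared with the parent for growth before freezing.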